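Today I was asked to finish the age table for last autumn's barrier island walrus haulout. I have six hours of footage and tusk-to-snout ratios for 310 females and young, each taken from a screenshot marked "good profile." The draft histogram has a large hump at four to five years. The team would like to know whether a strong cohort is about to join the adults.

Each ratio rests on just one screenshot. Even "good" profiles can conceal enough tilt to shorten a tusk, so that hump may contain adults.

I will replay roughly 80 seconds centered on every screenshot and remeasure where the tusk is closest to perpendicular to the camera's sightline. I expect fine classes to shift much more than broad ones, but I must count the changes myself. Wherever I cannot compare frames, I will report only 0–2, 3–5 and 6+ years, noting that these still lean young. I cannot claim a strong cohort yet.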